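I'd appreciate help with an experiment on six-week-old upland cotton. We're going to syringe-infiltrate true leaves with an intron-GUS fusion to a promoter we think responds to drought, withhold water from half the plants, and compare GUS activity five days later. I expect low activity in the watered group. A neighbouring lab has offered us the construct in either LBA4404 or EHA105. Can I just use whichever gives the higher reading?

Choose on stress as well as signal. In immersed cotton seedlings, LBA4404 can give several times more cotyledon activity than EHA105, but it induces the wound marker GhWRKY40 more strongly too. That ranking hasn't been established for syringe-infiltrated true leaves, so check it in yours. If inoculation switched your promoter on in watered plants, it could obscure the drought response.

Take both strains and infiltrate watered plants with your fusion, 35S intron-GUS, a promoterless construct or buffer alone, using at least three plants for each. Match the bacterial density and harvest time. Try 0.01% Tween 20 as your first surfactant, since in seedlings it raises signal without the extra marker induction that Silwet L-77 brings.

Subtract each strain's promoterless activity, and measure GhWRKY40 against GhUBQ7, calculating 2^(−ΔΔCt) over the buffer-only leaves.

Keep EHA105 if your watered baseline is above background. If it is not, accept LBA4404 provided that it boosts your fusion and 35S similarly and its marker induction is tolerable for a drought experiment. If it boosts only your fusion, which suggests a response to infection, or fails to boost it, run the experiment with EHA105.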